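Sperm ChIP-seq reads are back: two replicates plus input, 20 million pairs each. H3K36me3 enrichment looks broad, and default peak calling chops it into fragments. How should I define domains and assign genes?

Call broad domains, but assign genes by gene-body enrichment, since that is where H3K36me3 sits.

- Run MACS with input as the control, using -f BAMPE --broad --broad-cutoff 0.1 and your genome size. Keep pooled domains supported by both replicates.
- If they still fragment, try epic2 with 200 bp windows and three allowed gaps. Merge cautiously in compact genomes, where neighbors fuse easily.
- Calculate depth-normalized log2(ChIP/input) across each gene. Cut at the trough if the distribution is bimodal, or otherwise start with 50% domain coverage, requiring agreement between replicates.

Tune the settings in a browser against housekeeping and silent genes. If this is mammalian sperm, use windows of 1 to 5 kb at your depth, and check against H3 data because nucleosome retention is sparse and uneven.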